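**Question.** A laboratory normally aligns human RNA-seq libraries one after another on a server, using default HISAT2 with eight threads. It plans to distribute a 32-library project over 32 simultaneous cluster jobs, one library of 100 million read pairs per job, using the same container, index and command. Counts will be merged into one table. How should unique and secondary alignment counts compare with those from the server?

**Model answer.** Differences in software between machines are ruled out by the shared container and index. The plan does, though, spread a dataset over independent processes, and a program that profits from experience can answer differently when that experience is cut short.

HISAT2 reuses junctions from reads that it has already aligned. Cutting one library 32 ways raises unique reads by about 2% and lowers secondary alignments by about a tenth, probably because each fragment lacks junctions that would reveal other placements.

For that to happen, a process must see less of a library than it otherwise would. Here each job receives a complete library, just as each server run does, so it has the same junction evidence. The counts should be essentially unchanged, and the laboratory can run the jobs and merge the table as planned.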